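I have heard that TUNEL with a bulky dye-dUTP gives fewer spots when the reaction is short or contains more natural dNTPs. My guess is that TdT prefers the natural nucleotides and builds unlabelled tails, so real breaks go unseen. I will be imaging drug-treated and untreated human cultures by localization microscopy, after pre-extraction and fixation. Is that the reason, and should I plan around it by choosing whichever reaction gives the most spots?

Your explanation is possible, but it has not been demonstrated. The drop has been reported in cells prepared like yours, although its size is unknown. It could also be that a long, dye-rich reaction labels extra things, such as nicks or the 3′ ends at replication forks. Choosing the most spots could therefore mean choosing background. Plan around the signal that damage adds, which you can measure without knowing the cause.

1. Grow matched coverslips, leaving half untreated and giving half 200 ng/mL neocarzinostatin for one hour. Pre-extract, fix and permeabilize them alike.
2. Mix 94 µL reaction buffer and 4 µL TdT from the Click-iT TUNEL kit. Add AF568-5-dUTP to 50 µM and dNTPs to 10 µM. It is unclear whether that figure means each dNTP or their sum, so begin with the sum.
3. Incubate a damaged and an untreated coverslip in this mix for 12 hours at 37 °C in a humid chamber. This is a usable starting point, with no proof that it is the best.
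4. Label a second pair for only one hour, and a third pair for 12 hours with 100 µM dNTPs.
5. Run a control without TdT for each incubation time, to reveal signal that needs no enzyme.
6. Count clusters per nucleus with the same thresholds throughout. For each reaction, calculate the damaged mean minus the untreated mean.
7. Stay with the starting recipe if it clearly leads on that difference and its enzyme-free count is low. If not, select the reaction with the biggest difference and a low enzyme-free count, letting speed settle a tie.
8. Add a Ku co-stain if your question concerns double-strand breaks, because damage can add nicks too.

Run your drug experiment with the reaction selected in step 7, and express every result relative to untreated cells labelled alongside.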